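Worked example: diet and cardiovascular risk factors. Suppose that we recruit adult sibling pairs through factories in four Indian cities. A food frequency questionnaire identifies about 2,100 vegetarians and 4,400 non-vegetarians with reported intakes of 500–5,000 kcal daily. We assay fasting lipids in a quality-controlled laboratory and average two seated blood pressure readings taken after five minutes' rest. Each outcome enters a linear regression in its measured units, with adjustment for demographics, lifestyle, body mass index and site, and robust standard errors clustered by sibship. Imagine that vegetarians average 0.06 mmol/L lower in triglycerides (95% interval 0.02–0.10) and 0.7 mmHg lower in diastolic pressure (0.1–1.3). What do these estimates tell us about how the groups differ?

Triglycerides are usually right-skewed, and here they enter the regression untransformed, so the residuals will probably be skewed too. The intervals, however, depend on the estimated difference in means having an approximately normal sampling distribution. That could fail in a small study, or if a few extreme values dominated the result. With 2,100 and 4,400 people, the approximation should be very good: even one reading 10 mmol/L above the rest would move the non-vegetarian mean by only about 0.002 mmol/L. The robust, clustered standard errors also allow for unequal variances and resemblance between siblings. Diastolic pressure is fairly symmetric to begin with. Both estimates can therefore be read as they stand.

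Among people alike in the adjusted characteristics, vegetarians have mean triglycerides about 0.06 mmol/L lower, or roughly 5 mg/dL, with the data compatible with a difference of 0.02 to 0.10 mmol/L. Their mean diastolic pressure is about 0.7 mmHg lower, with plausible values running from almost nothing to 1.3 mmHg. Both intervals exclude zero, and both are narrow enough to rule out a large adjusted difference.

These gaps would hardly register in an individual patient, although small shifts can matter across a population. As the comparison is observational, it describes an association: vegetarians in this population have slightly more favourable triglycerides and diastolic pressure.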